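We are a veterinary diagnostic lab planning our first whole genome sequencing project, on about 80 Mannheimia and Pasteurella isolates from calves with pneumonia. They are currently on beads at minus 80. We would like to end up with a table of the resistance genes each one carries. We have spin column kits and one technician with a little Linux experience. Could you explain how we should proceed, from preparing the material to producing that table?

I would extract DNA in house and outsource the sequencing, piloting eight isolates first.

Streak beads onto blood agar, grow overnight at 37°C in 5% CO2, subculture one colony and confirm its identity. Use your columns with RNase, keeping pellets small because mucoid Pasteurella clogs them. Aim for 20 ng/µL by Qubit, and order Illumina 150 base paired reads at 50 to 100x.

Trim with fastp, assemble with Shovill and check with QUAST, expecting roughly 2.2 to 2.8 Mb. Run AMRFinderPlus and merge the results into your table, recording database versions. Galaxy offers these tools in a browser if Linux proves a hurdle.

Compare the table with MICs and cross-check mismatches in ResFinder, remembering that gene screens can miss mutations causing fluoroquinolone or macrolide resistance. Add Nanopore only if you need to resolve mobile elements.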